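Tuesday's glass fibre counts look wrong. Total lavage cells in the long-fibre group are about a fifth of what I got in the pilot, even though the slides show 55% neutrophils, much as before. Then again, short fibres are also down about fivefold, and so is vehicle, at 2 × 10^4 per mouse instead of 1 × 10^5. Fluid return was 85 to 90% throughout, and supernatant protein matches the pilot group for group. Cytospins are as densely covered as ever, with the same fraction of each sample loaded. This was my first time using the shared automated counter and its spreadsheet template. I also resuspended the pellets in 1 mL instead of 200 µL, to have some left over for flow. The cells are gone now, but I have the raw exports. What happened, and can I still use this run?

The spreadsheet is almost certainly still multiplying by 0.2 mL, or otherwise missing your new volume. Resuspending in 1 mL makes the cells five times more dilute, which matches the drop in every group, including vehicle. The same fraction of each sample gave equally dense cytospins, so the cells were there, and the normal return and protein agree.

Take one vehicle mouse's raw export and multiply its cells per mL by 1 mL, applying any trypan blue dilution exactly once. If you get about 1 × 10^5, find the volume in the template's formula, correct it and recalculate every animal. The run is then usable, including absolute neutrophil numbers. Keep the original file and note the correction.

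If the raw concentration really is about 2 × 10^4 per mL, check the counter's dilution setting and size gates, and reanalyse any saved images. Compare it with a haemocytometer on fresh cells. Should the totals prove unrecoverable, the differentials and protein still stand, but don't multiply by five just to match the pilot.

Next time, make resuspension volume a required entry for each sample. Vehicle samples in 1 mL are near the lower limit of many counters, so count in 200 µL first and then top up for flow.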